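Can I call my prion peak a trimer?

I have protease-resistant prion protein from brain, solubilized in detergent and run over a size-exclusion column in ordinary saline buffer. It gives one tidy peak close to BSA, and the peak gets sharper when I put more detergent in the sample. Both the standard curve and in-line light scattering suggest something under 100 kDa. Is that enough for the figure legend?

No, because micelles could explain all three observations. Large prions seem to bind the matrix in detergent-free buffer, then let go when your sample's micelles pass. Extra detergent can sharpen that release. Micelles can also outnumber protein particles ten thousandfold and dominate scattering. Estimate their concentration as (total detergent − critical micelle concentration) / aggregation number.

The deciding experiment avoids the column. Run your input and peak on sucrose velocity gradients with monomer and known standards. Match sample density to the gradient top, and include a detergent-containing gradient. Trimers will stay high. If your protein outruns a large standard, report that lower bound.

Not every lab sees this behaviour, so check your setup as well. A matched detergent blank that recreates the scattering peak disqualifies that mass, and earlier elution with detergent in the buffer points to adsorption.

State your source, disease stage and standards. Late-disease particles are mostly hundreds of kilodaltons to megadaltons, depending on the lab, but early infection or fresh in vitro amplification can give predominantly small oligomers.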